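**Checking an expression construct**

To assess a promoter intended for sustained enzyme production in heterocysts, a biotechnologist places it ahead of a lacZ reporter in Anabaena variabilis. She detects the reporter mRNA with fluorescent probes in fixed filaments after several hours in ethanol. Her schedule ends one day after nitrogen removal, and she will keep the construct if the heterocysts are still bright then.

Extend the schedule to at least two days before rejecting the construct. Heterocysts can label until about 20 hours, turn blank around 24 and label again by 48, probably because their new envelopes exclude probes only temporarily. A one-day test could therefore fail a good promoter. Examine late positives for thick envelopes and reduced pigment, which identify mature cells, instead of presuming that they have just formed. The timing is established for only one strain and protocol, so check access at each harvest with a ribosomal RNA probe and assay the reporter transcript independently.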